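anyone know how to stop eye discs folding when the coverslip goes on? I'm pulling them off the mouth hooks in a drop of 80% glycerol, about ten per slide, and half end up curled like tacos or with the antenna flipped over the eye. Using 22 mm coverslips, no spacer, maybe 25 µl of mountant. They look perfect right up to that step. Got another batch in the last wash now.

Most likely the discs are floating in too much mountant and tumbling as it spreads. Drop to about 12 to 15 µl for a 22 mm coverslip.

Let this batch equilibrate in 50% glycerol for 15 minutes or so, then in 80% for at least 30 minutes, since a sudden jump can curl them. Remove the mouth hooks and brains from the slide, then drag each disc into a thin film at the edge of the drop, antenna trailing, so surface tension flattens it against the glass. Wick off the excess and leave them a minute without letting them dry.

Put the mountant on the coverslip, rest one edge on the slide and lower it slowly with a needle. Don't press or slide it. Fill any gaps from the edge, then seal with nail polish.

Try two or three discs first. If they still travel and flip, use a poly-L-lysine slide and stick them down in detergent-free PBS before adding glycerol. If they cup without moving, trim any remaining attachments, and cut off the antenna if you don't need it. Add a single layer of tape as a spacer if they look squashed or you need accurate z-stacks.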